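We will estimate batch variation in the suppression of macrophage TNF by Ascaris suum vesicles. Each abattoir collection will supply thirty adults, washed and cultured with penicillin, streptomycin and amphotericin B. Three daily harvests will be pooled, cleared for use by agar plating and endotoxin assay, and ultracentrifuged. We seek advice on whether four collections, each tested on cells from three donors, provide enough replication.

The replication depends on batches being cleared by two narrow tests, treated together as a census of bacteria. Such tests misclassify any relative that lacks their target. In Staphylococcus aureus typing, markers for European and American livestock strains label a Chinese animal lineage as human, however many isolates are examined.

Here a batch carrying mycoplasma would be labelled clean. These bacteria lack endotoxin and seldom appear on routine agar, but can withstand the proposed washes and drugs, sediment with vesicles and stimulate macrophages. Variable carriage could be mistaken for variation among worms, while consistent carriage could bias every batch. More collections would resolve neither problem.

Before fixing the sample size, add ciprofloxacin to all washes at 10 µg/mL and to every change of medium at 5 µg/mL. Budget for a dedicated mycoplasma assay on each daily harvest, at least twelve for four collections. Pool only those that also pass plating, and use their variance to decide how many further collections are needed.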